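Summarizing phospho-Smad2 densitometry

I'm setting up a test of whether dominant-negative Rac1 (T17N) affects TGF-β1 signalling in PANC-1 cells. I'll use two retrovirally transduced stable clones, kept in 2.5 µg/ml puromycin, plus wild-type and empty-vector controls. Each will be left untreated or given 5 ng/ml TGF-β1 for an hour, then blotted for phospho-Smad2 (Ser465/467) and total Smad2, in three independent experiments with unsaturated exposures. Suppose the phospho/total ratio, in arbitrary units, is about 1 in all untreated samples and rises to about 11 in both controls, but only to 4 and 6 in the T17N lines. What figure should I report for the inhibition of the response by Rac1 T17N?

Comparing stable clones with controls assumes that the parent cells are fairly uniform, and PANC-1 is heterogeneous, so a clone could have a weak TGF-β response of its own. To explain your result, though, both independently picked clones would need to have lost at least half their response by chance, while the empty-vector line came through transduction and puromycin unchanged. That is possible but less likely than a shared effect of T17N. Clonal variation or different expression levels could readily explain the gap between 4 and 6, so it limits the precision more than the direction.

The ratio also assumes that total Smad2 is a steady denominator. An hour is short for TGF-β to change its abundance much, and any standing difference between lines will be visible on your total Smad2 blots. PANC-1 retains a working receptor-to-Smad pathway, and your elevenfold induction gives ample range.

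Because you want inhibition of the response, subtract the untreated baseline first. The controls rise by 10 units and the clones by 3 and 5, giving 70% and 50% inhibition. Comparing the stimulated values directly would give about 55%, but that includes basal signal that was never part of the response.

I would report that TGF-β1-induced Smad2 phosphorylation was about 60% lower in the T17N lines than in the empty-vector control (50% and 70% in two clones), at 5 ng/ml for one hour. Calculate it within each experiment and show the clones separately, each with its spread across the three experiments.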